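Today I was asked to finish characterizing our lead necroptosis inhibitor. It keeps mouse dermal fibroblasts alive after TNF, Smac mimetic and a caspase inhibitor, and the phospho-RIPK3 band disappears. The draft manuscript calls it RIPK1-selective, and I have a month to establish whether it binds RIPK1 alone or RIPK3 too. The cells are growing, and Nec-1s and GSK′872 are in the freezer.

The lost phospho-RIPK3 doesn't help me, since blocking RIPK1 upstream would erase it anyway. Selectivity is a negative claim about RIPK3, so above all I need an assay in which a known RIPK3 binder shows up.

That rules out relying on cellular thermal shifts. GSK′872 is potent on purified RIPK3, but I should expect its curve in cells to sit on the vehicle curve even at 20 µM. If our lead did likewise while stabilizing RIPK1, I would publish a dual inhibitor as selective. I'll order both mouse kinase domains today.

First I'll run dye melts, with 6–12 µg protein and SYPRO Orange per 25 µl, going from 25 to 80 °C at 1 °C per minute. The lead goes in at 30 µM and in threefold steps below that. Vehicle gives my baseline, and 30 µM GSK′872 must move RIPK3.

Next I'll drop the data beyond each peak, get Tm from a Boltzmann fit, and subtract vehicle. Fitting ΔTm = ΔTmax × C/(K + C) over concentration C gives an apparent K, which could be over tenfold above the IC50.

Then I'll confirm by ADP detection, running 10 nM RIPK3 or 200 nM RIPK1 with 10 µM ATP for four hours. The RIPK3 floor comes from 1 µM GSK′872.

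Last come the fibroblasts, for RIPK1 engagement. They get 20 µM lead for an hour, alongside vehicle and Nec-1s, then three minutes at 44–52 °C before I blot the soluble fraction. I can add RIPK3 at 49–57 °C, recentered on vehicle. The missing GSK′872 shift is unexplained and rests on few blots, so I'd follow up a repeatable shift, while an absent one tells me nothing.

The word "selective" stays only if the lead engages RIPK1 and neither shifts nor inhibits purified RIPK3 in runs where GSK′872 does both. Even then, I'll write that it probably spares the RIPK3 kinase domain.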